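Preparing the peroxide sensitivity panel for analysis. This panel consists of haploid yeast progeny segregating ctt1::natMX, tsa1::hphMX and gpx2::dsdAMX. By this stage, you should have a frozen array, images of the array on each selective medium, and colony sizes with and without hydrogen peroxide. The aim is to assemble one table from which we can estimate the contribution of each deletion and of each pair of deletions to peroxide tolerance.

1. Enter D-serine scores as provisional. They can be much less accurate than antibiotic scores, even with correct parental controls and normal segregation.
2. Amplify the GPX2 locus from every phenotyped stock, since both positive and negative scores may be wrong. Combine flanking, cassette and native-gene primers so that product length identifies the allele.
3. Repeat failed reactions and retest conflicts from single colonies, because PCR can also mislead.
4. Fit only resolved genotypes, leaving the others blank. Random miscalls shrink effects, while miscalls tied to poor growth can create interactions.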